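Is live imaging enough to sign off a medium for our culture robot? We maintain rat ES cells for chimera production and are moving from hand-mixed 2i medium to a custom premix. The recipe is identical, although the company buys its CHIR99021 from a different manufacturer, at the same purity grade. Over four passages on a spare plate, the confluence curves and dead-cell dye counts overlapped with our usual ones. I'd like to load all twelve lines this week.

Don't load them yet. Your imager measures growth and death, and both can look normal while CHIR99021 from a different maker doubles aneuploidy, or worse, over roughly three passages. Equal purity grades don't exclude this. Nobody knows how common it is, so check your own material.

Keep the twelve lines frozen or in their current medium. Ask for inhibitor-free premix and a sample of the company's CHIR99021, so that you can prepare two complete media differing only in that compound's source. Seed both from one karyotyped vial, ideally repeating with another line, and let the robot run at least three passages of about two days each. Then score around 55 G-banded spreads per condition, blind.

For euploid fractions a (old) and b (new), from n and m spreads, the 95% interval for the loss is approximately (a − b) ± 1.96 × √[a(1 − a)/n + b(1 − b)/m]. Approve the premix only if b meets your injection standard and the interval excludes an unacceptable loss. Count more if it is ambiguous, and recheck karyotypes before making chimeras.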